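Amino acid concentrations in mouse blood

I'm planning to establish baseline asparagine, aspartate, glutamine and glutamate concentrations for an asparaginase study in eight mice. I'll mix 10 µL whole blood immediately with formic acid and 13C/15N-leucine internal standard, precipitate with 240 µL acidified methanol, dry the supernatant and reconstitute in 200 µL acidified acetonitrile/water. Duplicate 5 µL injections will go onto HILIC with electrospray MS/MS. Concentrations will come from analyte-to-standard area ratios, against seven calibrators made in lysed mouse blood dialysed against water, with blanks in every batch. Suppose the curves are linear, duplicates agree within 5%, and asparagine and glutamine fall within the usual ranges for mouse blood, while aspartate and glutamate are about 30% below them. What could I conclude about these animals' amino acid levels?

The only internal standard is labelled leucine, which elutes well before these four amino acids on HILIC. It corrects for extraction losses and injection volume, but it cannot track ion suppression at their retention times. That matters particularly for aspartate and glutamate, which elute late, where salts and other polar blood components can interfere.

Calibrators made in blood would ordinarily help, but dialysis against water removes those salts and small metabolites along with the endogenous amino acids. Your samples therefore contain potential suppressors that the calibrators lack. A 30% signal loss is quite plausible in a simple precipitated extract and would be read directly as a lower concentration. Linear curves and close duplicates would not reveal it, and normal asparagine and glutamine do not exclude it, since suppression varies across the chromatogram.

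You therefore cannot conclude that these mice have low aspartate and glutamate. The difference could be analytical or real, and these data cannot separate the two. Asparagine and glutamine look plausible, although their accuracy is also unverified.

Add a 13C/15N-labelled version of each of the four analytes at collection, so that each has a co-eluting standard. To assess the existing method, perform standard additions in undialysed blood and compare the slopes with those of your calibrators. Slopes about 30% lower for aspartate and glutamate would account for the shortfall, while matching slopes would support the measured concentrations.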